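Sharp peaks in a mass spectrum can come from an enzyme that is working badly. Ammonium acetate, the standard spraying buffer, hinders enzymatic iron-sulfur cluster assembly, perhaps by tying up iron or occupying a substrate site. A reassuring signal can therefore coexist with inhibition by the medium's main ingredient.

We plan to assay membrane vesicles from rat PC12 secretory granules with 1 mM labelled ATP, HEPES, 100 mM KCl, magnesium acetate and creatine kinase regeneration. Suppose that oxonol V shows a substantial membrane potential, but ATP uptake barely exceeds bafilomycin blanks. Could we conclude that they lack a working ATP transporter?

That verdict would rest on a single concentrated medium, where even weak inhibition can dominate. Chloride is the suspect here, and the oxonol signal, like a sharp spectrum, could reassure falsely. In bovine chromaffin vesicles, this much chloride practically abolishes uptake while leaving most of the potential. Their chloride optimum also rises with ATP, through an unknown mechanism. If rat vesicles are similar, a working transporter would be missed.

1. Titrate chloride from 0 to 100 mM, sampling closely around 5 mM. Uptake should appear if excess chloride was hiding it.
2. Balance with gluconate or acetate, both tolerated by bovine vesicles. Omit sulfate, phosphate and phosphoenolpyruvate, which inhibit them.
3. Follow oxonol V across the series.
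4. Repeat the titration whenever ATP changes.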